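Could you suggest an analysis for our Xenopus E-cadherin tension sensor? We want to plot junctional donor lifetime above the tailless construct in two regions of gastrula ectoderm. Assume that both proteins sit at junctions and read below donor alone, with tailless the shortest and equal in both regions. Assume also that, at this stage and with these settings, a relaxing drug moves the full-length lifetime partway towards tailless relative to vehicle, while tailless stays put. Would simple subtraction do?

Stretching a tension module lowers FRET and lengthens donor lifetime, so a construct that cannot be pulled normally gives the shorter reading. Subtraction misleads when the control does not represent the relaxed sensor. That happens with NEMP1 and nesprin-2G in mouse limb bud, where the sensors start below their truncated controls and move further away on relaxation.

The drug response you describe settles this for your system. Your control is shorter and stationary, and your sensor approaches it in the very tissue you want to measure. A partial approach is enough to accept the baseline, since an inhibitor need not remove every load.

Go ahead with the ordinary analysis. Average junctional lifetimes for each region in each embryo, then subtract the corresponding tailless mean from the full-length values. Use embryos as your replicates when comparing regions. Plot the differences in nanoseconds with tailless at zero, and read the region with the larger excess as having greater E-cadherin tension.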